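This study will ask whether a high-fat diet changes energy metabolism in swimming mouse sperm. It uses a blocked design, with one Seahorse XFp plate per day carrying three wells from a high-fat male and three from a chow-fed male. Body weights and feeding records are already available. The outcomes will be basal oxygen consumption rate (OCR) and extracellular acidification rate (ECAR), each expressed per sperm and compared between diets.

**Loading.** We will assay about 8 × 10⁶ unattached sperm per 200 µl well. Readings come from a transient 2 µl chamber, which will contain around 80,000 cells. A conventional million-cell load would place only 10,000 there, while tethering would prevent free swimming.

**Preparation.** Cauda sperm will be brought to 100 × 10⁶/ml with wide-bore tips, and six uncoated wells will each receive 80 µl. After centrifugation at 1,300 × g for one minute in each orientation, we will remove the supernatant and resuspend in 200 µl of modified Tyrode's medium (pH 7.4, 37°C), with NaCl substituted for HEPES and bicarbonate. Two blanks will contain medium alone.

**Acquisition.** A 12-minute equilibration will precede cycles comprising a two-minute mix, a one-minute wait and a three-minute measurement. We will omit the two unsettled opening cycles and average the next four.

**Acceptance.** Falling oxygen within a reading will not count as failure. At this density, mixing and waiting normally restore it fully, and basal rates persist for about 50 minutes. Because the load has not been validated across strains or diets, we will require recovery in every cycle and no baseline drift. Incomplete recovery will prompt longer mixing or a lower load for both groups.

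**Corrections.** We will subtract the OCR persisting after 1 µM each of rotenone and antimycin A, and the ECAR persisting after 50 mM 2-deoxyglucose. Our interpretation will allow for acidification by respiratory CO₂.

**Normalization.** Each well will be mixed after the run and a 10 µl sample counted. We will then calculate:

Rate per sperm = corrected rate / (sperm per µl × 2 µl).

A whole-well denominator would give values roughly 100-fold too low. We will inspect for settling, which biases values upward and could mimic a diet effect.

**Comparison.** Wells will be averaged within each male, and diets compared with plate as the block.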